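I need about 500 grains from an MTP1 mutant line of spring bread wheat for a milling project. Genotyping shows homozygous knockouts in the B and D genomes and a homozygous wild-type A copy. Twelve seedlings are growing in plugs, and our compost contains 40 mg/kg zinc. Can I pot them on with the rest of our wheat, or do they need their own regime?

Pot them on with the rest. Ordinary compost causes zinc-induced sterility when wheat has lost every MTP1 copy, because the stem nodes then stop shielding the flowers. Those plants need washed roots, sand and perlite, and almost zinc-free feed. Your line retains its A-genome function, and even one working allele preserves fertility in compost.

Transplant the plugs intact, water and feed as usual, and bag the ears before flowering to keep the line pure. Twelve well-grown plants should comfortably supply your 500 grains.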